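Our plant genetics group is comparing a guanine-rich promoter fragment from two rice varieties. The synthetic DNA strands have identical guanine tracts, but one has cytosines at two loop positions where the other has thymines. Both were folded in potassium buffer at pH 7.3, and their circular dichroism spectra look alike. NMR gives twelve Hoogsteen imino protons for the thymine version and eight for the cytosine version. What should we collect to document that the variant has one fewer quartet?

First find out whether the variant has lost a quartet or only its signals. Its two cytosines could form a pair resting on an end quartet. Pairing makes cytosine easier to protonate, and switching between charged and uncharged states over microseconds to milliseconds can broaden four nearby iminos beyond detection. Three quartets would look like two, possibly even in a cold sample.

The decisive experiment is a pH series on the material you have already folded. Acquire spectra at 25 °C near pH 7.2, 6.5, 5.8, 5.0 and 4.5, then 8.3 and 9.4. Do not heat and refold between them. Treat the thymine strand identically as a control.

Choose each strand's most complete spectrum, likely an acidic one. Sum the Hoogsteen imino areas of one conformer, divide by its average resolved one-proton area, and divide again by four.

Recovery of four protons with the aromatic fingerprint and conformer proportions preserved argues against quartet loss. An entirely new pattern points to refolding and leaves the neutral count open. Support for this mechanism is limited, so verify any recovered quartet by its cyclic H1–H8 NOEs.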